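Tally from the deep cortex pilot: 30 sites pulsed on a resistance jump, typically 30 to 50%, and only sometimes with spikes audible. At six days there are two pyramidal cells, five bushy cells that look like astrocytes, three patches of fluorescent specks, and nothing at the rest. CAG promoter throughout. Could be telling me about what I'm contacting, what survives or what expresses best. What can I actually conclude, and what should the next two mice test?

You can conclude that delivery and expression work, and that your resistance criterion isn't selective for neurons. My best bet is that you're often contacting glia or processes, which also raise resistance. Seven cells can't give you the contact proportions, though, because survival and CAG expression both filter what you see. The specks could be dead-cell debris or autofluorescent macrophages, and the 20 blanks could be failures at any stage.

Use the first mouse to test contact. Add 100 µM Alexa 594 hydrazide, keep the pulses unchanged, and interleave about eight sites chosen on resistance alone with eight that also have clear spikes. Neurons can be silent, so try evoking spikes with single 2 to 5 ms pulses of 10 to 200 nA before rejecting a contact. In both groups, stop at an 8 to 10% resistance rise, as pushing further is usually unnecessary. Map them at least 300 µm apart, log recovery after pulsing, and perfuse within an hour or so. Stain for NeuN and Sox9 or S100β.

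Repeat that design in the second mouse, with six days' survival. If spiking sites give neurons in both, make spikes your criterion. Healthy neurons acutely but few later points to delayed death or failed expression. In that case, if your pipette holds saline or ACSF, try potassium gluconate internal solution, which may be gentler on permeabilised cells. If the acute neurons are already beaded, lower the voltage by about a quarter for mouse two. These numbers will only reveal large effects.

Meanwhile, check the existing specks in other channels, since broad fluorescence suggests autofluorescence, and immunostain the blanks. Hold off on a synapsin promoter, which would hide glial hits without improving targeting.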